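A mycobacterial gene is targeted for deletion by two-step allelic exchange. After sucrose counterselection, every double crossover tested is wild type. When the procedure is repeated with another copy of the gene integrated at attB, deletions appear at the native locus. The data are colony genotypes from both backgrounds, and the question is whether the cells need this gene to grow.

To be counted, a mutant must arise, compete with wild-type siblings and survive sucrose. An extra copy could help at any stage, so viable nulls can produce these same data. Testing growth therefore means removing that copy by another route.

Transform the deleted merodiploid with equal amounts of a differently marked attB vector, either empty or carrying the gene. Select only the incoming marker, verify loss of the resident vector, and compare swaps per microgram. Similar yields show dispensability and deliver the null. Swaps with only the gene-carrying vector support essentiality under those conditions.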